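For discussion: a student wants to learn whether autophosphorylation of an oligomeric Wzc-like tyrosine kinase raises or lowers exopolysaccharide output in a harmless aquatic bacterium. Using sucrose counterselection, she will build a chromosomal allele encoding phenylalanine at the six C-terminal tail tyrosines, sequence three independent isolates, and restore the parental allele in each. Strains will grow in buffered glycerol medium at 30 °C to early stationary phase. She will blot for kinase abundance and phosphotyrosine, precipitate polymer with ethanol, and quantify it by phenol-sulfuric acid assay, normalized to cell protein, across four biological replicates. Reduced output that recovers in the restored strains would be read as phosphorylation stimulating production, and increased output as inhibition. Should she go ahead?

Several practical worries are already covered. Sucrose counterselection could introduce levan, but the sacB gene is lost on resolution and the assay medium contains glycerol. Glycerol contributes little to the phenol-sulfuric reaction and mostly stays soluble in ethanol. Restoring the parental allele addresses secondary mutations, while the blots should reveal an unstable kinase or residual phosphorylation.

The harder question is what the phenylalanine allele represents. Does an unphosphorylated tyrosine have a job here that phenylalanine cannot do? It may, because this kinase is oligomeric, and in its family each unphosphorylated tail reaches into a neighbouring subunit and helps hold the assembly together. Adding phosphate disrupts that contact. Removing the hydroxyl could disrupt it as well, making the supposed unphosphorylated mimic act like the phosphorylated protein.

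Suppose phosphorylation normally lowers output. The mutant could then make less polymer, pass every planned control and persuade her that phosphorylation raises it. We cannot tell in advance whether her kinase behaves this way, so she needs to remove phosphate without altering the tail.

She should instead build a catalytically dead kinase, with alanine replacing the Walker A lysine, and delete the phosphatase in both that strain and the parent. Higher output from the dead kinase and lower output from the phosphatase mutant would support inhibition, and the reverse would support stimulation. The double mutant should resemble the dead kinase.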